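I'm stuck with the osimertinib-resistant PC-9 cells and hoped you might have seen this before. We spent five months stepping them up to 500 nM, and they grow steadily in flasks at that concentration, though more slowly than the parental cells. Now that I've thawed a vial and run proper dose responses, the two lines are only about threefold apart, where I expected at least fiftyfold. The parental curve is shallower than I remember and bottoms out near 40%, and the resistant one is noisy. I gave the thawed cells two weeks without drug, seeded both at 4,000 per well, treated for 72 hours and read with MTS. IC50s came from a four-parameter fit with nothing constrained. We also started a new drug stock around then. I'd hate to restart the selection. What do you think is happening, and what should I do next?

I suspect the assay is hiding the resistance, so don't restart. Your parental curve has changed too, which loss of resistance can't explain. In order, I'd consider:

- Assay window and fit. Parental controls may overgrow and saturate MTS, while slow growth weakens the resistant signal. Try 1,000, 2,000 and 4,000 cells per well, keeping controls subconfluent. An unconstrained fit reports each curve's own midpoint, which means little for a nearly flat curve, so fix the top at 100% and compare viability at 100 and 500 nM. Replot your existing data today.
- The new stock. Compare it with old or independently sourced drug on early-passage parentals, from 0.1 nM to 10 µM at constant DMSO. Expect an IC50 around 10 to 20 nM, and replace the stock if it alone is weak.
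- Partial reversion. Some resistance fades within two weeks off drug. Thaw another vial, restore 500 nM once it recovers, and wash out only two or three days before assaying.

The quickest decider is to grow both lines with and without 500 nM verified drug for seven to ten days, then stain with crystal violet. If only the resistant line grows in drug, your selection is intact. If both do, check parental identity and replace them. If neither does, test for mycoplasma and re-escalate your frozen resistant cells from 100 nM, which will probably take weeks rather than months.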